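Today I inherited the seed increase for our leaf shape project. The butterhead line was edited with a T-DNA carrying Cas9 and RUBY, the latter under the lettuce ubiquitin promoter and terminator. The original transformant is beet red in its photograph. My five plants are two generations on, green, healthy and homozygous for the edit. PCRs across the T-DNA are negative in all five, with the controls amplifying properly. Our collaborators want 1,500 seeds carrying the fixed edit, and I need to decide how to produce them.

That photograph makes me pause. Lettuce that is red throughout from this cassette can look excellent, shed yellow pollen and still leave fifty selfed seeds at best, or none. The trouble seems to lie on the male side, so if I were growing the founder I would have wild-type pollen ready for its first flowers.

But the risk goes with strong RUBY expression in the plant that is flowering. Do these five have any? Green leaves alone would not prove that the construct is gone, since it can be silenced. The negative PCRs with working controls answer that question: the T-DNA has segregated away. A red grandparent gives me no reason to expect poor pollen in them.

Ordinary selfing is therefore right. Crossing to wild type would actually spoil the shipment by making the edit heterozygous. At the usual thousand or so seeds per plant, five plants should cover the request comfortably. I'll bag the flowering stalks, collect each plant's seed as it ripens, and dry and count it before shipping.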